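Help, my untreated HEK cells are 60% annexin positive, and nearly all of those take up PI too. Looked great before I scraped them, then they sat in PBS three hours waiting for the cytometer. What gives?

Your handling most likely killed them. Scraping tears membranes, and three hours in plain PBS makes it worse. PI then enters, and annexin reaches phosphatidylserine from inside, so double positives needn't mean apoptosis. I'd discard this run.

Next time, leave the cells in the incubator until the cytometer is free. Detach with Accutase or gentle pipetting, pool with the floaters, and spin at 300 g for five minutes. Wash out any EDTA, stain for 15 minutes in binding buffer containing 2.5 mM calcium, and read within an hour. If delayed, hold them unstained in complete medium on ice.

Expect roughly 90% or more double negatives. If a fresh, gentle harvest still looks bad, try trypan blue. Blue cells point to the culture or harvest, while clear cells suggest gating, compensation or excess dye.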